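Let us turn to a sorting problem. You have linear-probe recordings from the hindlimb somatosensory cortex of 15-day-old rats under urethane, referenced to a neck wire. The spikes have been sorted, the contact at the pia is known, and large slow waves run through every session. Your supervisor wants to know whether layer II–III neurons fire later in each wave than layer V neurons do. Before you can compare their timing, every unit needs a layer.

The depth at which a slow wave changes sign is set by whichever synaptic currents dominate, and those change with age. In adults, strong middle-layer sinks put the reversal near 400 µm and the largest negativity in layer V. At days 14–16 those sinks are immature and layer VI dominates, so the wave reverses gradually at about 750–900 µm, in layers IV–V.

Suppose you label that reversal "II–III", as you would in an adult. Your superficial group now contains middle-layer cells, your "layer V" group sits in layer VI, and the timing comparison answers a different question. Scaling for a smaller brain won't rescue you, because layer thickness is already adult-like.

So align to the pia, compute mean squared voltage at 0.5–3 Hz on each contact, find the trough, and confirm opposite signs across it. Then assign layers from marked tracks, dividing histological depths by the square root of section area after processing over area before. These depths rest on limited evidence, so calibrate the reversal in your own pups before letting it label any unit.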